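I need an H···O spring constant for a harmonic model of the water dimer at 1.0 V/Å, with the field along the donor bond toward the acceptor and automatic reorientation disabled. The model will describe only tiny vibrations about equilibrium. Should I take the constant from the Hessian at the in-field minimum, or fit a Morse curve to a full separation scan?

People often worry that the program will rotate the dimer relative to the field, but you have switched that off.

Describing a bond by a local property can mislead when that property is taken to mean resistance to breaking. Under a field, curvature need not track well depth, which is why strength is reported as binding energy against monomers in the same field, backed by the donor red shift.

Your model, though, never leaves the bottom of the well. Depth may well change differently from stiffness, but it appears nowhere in your equations. Use the Hessian, which gives exactly the curvature you need. Optimize tightly with the field on, compute second derivatives there, transform to your model's internal coordinates, and read off the H···O constant.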